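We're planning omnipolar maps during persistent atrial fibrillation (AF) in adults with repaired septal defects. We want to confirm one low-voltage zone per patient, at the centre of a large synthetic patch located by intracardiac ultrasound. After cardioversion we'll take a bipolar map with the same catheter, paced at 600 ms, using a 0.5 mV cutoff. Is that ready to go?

You're checking a finding under easier conditions than those that produced it, which can erase an abnormality that emerges only under stress. Living atrial muscle can look normal at 600 ms and lose voltage at 250 ms, so sorting AF zones into fixed, functional and unconfirmed ordinarily takes both rates.

That requires muscle able to recover when given longer between beats. Your target is synthetic material, which generates no voltage at any rate. Slowing the heart can't restore it, so this is a fixed zone, just the sort that a slow reference confirms. Go ahead at 600 ms as planned.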